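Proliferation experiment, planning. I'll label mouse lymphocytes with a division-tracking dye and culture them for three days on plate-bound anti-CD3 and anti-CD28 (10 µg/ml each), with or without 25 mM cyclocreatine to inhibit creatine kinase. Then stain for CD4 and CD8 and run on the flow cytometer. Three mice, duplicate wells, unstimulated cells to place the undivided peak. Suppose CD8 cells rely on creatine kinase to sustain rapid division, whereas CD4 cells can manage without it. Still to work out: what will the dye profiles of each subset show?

Let's start with the clock. We lose roughly a day or more before the first division, then cycle every 8 to 12 hours, giving about three to five divisions, with CD8 cells usually ahead. The dye resolves about seven, so we have room to see slowing.

Could cyclocreatine act too late? At 25 mM it far exceeds the medium's creatine, probably tens of micromolar, and has the whole first day to load. Creatine kinase converts it into a poorly usable phosphagen, undermining ATP buffering. That traps phosphate, but cells occupy roughly a thousandth of the culture volume, so the medium's millimolar supply will not run out.

Could the dose slow everything? We add about 25 mOsm to roughly 290, under 10%, which might trim proliferation slightly but is unlikely to erase a subset difference.

On our supposition, we expect untreated cells of both subsets to show several peaks of successively halved fluorescence. With cyclocreatine, live CD8 cells should remain brighter, concentrated in early generations, with fewer reaching late ones and perhaps more undivided. CD4 profiles should look much like their untreated counterparts. We should compare each subset with its own stimulated control, since their baseline rates differ.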